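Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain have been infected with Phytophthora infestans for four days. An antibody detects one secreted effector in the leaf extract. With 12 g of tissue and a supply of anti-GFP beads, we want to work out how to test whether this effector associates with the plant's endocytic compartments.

The usual reasoning says that coated vesicles are small and should be collected at 100,000 × g. It wrongly assumes that clathrin marks only small vesicles. Start instead from the cargo's journey.

1. Endocytosed cargo passes from small vesicles into larger early endosomes.
2. Plant vesicles uncoat gradually, so those endosomes can still carry clathrin.
3. Larger compartments sediment sooner, so a 30,000 × g clearing spin probably removes most capturable cargo.
4. Other vesicles, including the pathogen's, may carry effector into the faster pellet. Bait and effector can therefore sediment together without sharing a compartment.

It follows that the 30,000 × g pellet should be the primary bead input. Homogenize without detergent, remove debris and collect that pellet, then spin its supernatant at 100,000 × g. Capture each separately, still without detergent, alongside a control secreted protein that stays outside cells.

This mechanism is likely but unproven, and the preference is only qualitative. Check it in eluates from equal tissue amounts, comparing total effector and effector divided by captured bait.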